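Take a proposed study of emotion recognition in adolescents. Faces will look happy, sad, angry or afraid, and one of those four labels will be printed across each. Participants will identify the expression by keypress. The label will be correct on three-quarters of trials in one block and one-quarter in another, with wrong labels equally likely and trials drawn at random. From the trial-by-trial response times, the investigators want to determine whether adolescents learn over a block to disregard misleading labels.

A quick comparison of interference could credit cumulative learning with an effect of each label's latest appearance alone.

Let p be the congruent proportion and k the number of responses. A label's last appearance required its own named response with probability p, and each alternative with probability (1 − p)/(k − 1). These are therefore the chances that the current response matches it on congruent and incongruent trials, respectively.

If matching saves b milliseconds, interference grows by b[p − (1 − p)/(k − 1)]. With four responses, this equals 2b/3 in the mostly congruent block and zero in the other. A supposed 45 ms saving would create a 30 ms block effect.

In first blocks of three-colour keypress Stroop tasks, adjusting for matching removes the effect, and adjusting for previous-trial congruency removes about half. Agreement between labs is incomplete, so measure what happens with your faces.

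Before exclusions, trace every label back within participant and block, without a distance limit. Code matches +0.5 and mismatches −0.5. Drop first appearances and trials with current, preceding or traced errors. Fit multilevel `congruency * block_type` models with and without the code on the same trials, and investigate learning only if an interaction is left.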